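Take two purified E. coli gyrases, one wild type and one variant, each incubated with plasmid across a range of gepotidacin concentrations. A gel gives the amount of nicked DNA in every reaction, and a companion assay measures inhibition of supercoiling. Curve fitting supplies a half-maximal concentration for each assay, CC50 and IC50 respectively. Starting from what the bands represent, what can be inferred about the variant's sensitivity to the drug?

Reading equal midpoints as equal sensitivity can label a resistant enzyme sensitive. To see why, write the nicked percentage of input at drug concentration c as background plus a simple saturating response:

N(c) = B + A × c/(K + c).

B is nicking without drug, and A is the most that the drug adds. At c = K, the added signal is A/2 for any A, so K is the CC50. Subtracting background and scaling to the maximum gives:

[N(c) − B]/A = c/(K + c).

The amplitude has cancelled. Enzymes breaking very different amounts of DNA can therefore yield identical scaled curves, and as A approaches the noise, K becomes poorly determined. IC50 cannot restore A, because it comes from catalysis.

This loss of information has real consequences. In E. coli gyrase, a gepotidacin-resistant variant has a collapsed A with no rise in either fitted midpoint.

Hence, titrate equal enzyme concentrations to saturation and obtain A = N(saturation) − N(0) for each, in percent of input. Take a collapse in A(variant)/A(wild type) as evidence for resistance, and infer sensitivity only when amplitude and potency are both largely maintained.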